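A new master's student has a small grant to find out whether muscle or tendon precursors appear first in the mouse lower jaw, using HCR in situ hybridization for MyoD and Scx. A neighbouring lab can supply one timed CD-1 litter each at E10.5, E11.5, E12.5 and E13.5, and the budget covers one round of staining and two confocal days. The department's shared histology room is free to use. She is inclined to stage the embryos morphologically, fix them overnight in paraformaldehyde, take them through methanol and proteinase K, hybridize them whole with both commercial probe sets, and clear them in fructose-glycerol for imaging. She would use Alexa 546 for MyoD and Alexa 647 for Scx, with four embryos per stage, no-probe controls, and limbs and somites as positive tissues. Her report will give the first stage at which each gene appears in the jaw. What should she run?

Whole-mount HCR works well in small, young embryos because probes, hairpins and light have little tissue to cross. That is roughly true at E10.5, but by E12.5 and E13.5 the jaw is thick and dense, and its muscles and tendons lie beneath the surface. Fructose-glycerol clears only modestly, and stronger proteinase K treatment risks destroying the outside before opening the inside. Deep expression could therefore be missed, and unequally for the two genes, since their domains lie at different depths and far-red light travels better through tissue.

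The proposed controls would probably not expose this. Limbs and somites are more accessible and could stain well while the jaw interior stays dark. With one round of staining, there would be no chance to recover, and imaging sixteen whole embryos at depth would also strain two confocal days.

Other concerns carry less weight. The dyes are well separated, and no-probe controls should reveal autofluorescent blood in the 546 channel. One litter per stage limits generality, but morphological staging handles much of the variation in age. The starting age matters more, because both transcripts may well be present in the mandibular arch by E10.5. These litters would then be unable to establish an order, and MyoD in any case marks myogenic commitment rather than the earliest muscle progenitors.

She should run the same two-colour HCR on serial cryosections, using the free histology room. After staging and fixation, she can embed four embryos per stage through sucrose and cut sections of about 15 µm spanning the lower jaw, keeping limb or somite sections and no-probe slides in the same staining run. The E10.5 embryos, ordered by somite count, deserve the first confocal hours. Any gene already detectable in the youngest should be reported as present at or before that stage, and if both are, the report should state that their order remains unresolved.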